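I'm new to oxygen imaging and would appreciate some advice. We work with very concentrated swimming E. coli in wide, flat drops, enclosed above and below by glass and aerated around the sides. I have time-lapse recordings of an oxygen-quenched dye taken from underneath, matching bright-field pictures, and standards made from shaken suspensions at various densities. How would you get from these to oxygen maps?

First find where the bacteria have stopped swimming. In an oxygen-starved centre they sink and screen the dye, so the region misleadingly appears oxygenated. Shaken standards have no such deposit and cannot reliably compensate.

Draw the dense core on each bright-field picture, since it changes with time, and check immotility at high magnification. Blank it out as "inferred anoxic". Apply your calibration to background-subtracted intensities only in the surrounding swimming zone, or everywhere when there is no core. Oxygen should drop to about zero as you reach your outline.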